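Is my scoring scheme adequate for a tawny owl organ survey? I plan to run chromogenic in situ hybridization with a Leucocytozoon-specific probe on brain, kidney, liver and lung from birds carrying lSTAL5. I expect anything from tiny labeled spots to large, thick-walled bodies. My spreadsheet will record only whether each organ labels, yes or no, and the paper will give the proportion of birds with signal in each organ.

Yes, that scheme answers your question. The large walled bodies would need extra attention if you were naming stages. In this host and lineage, something resembling a megalomeront can be a group of apparent meronts enclosed by a vessel wall, a finding that still rests on sparse material. Naming such a structure without a visible central body takes actin staining, a check for vascular features and additional levels.

Your spreadsheet records only probe signal, however. A megalomeront and a cluster inside a vessel both contain Leucocytozoon, and either makes that organ a "yes." Distinguishing them would not change any entry, so you can skip that workup.

Run a known positive section and a negative control with each batch. Examine a comparable area of each organ, and require signal associated with parasite structures so that pigment or precipitate is not counted. Describe the outcome as detection of Leucocytozoon in the organ, since circulating parasites can label too.

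Go ahead with yes-or-no scoring, and report each proportion with its denominator and confidence interval.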